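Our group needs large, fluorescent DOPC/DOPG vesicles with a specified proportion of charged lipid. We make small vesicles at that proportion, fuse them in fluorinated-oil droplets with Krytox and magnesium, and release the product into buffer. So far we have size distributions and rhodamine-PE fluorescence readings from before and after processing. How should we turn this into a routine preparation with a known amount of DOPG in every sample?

Most people would first estimate total lipid from rhodamine fluorescence and multiply by the recipe's DOPG fraction. Calibrated against the starting vesicles, that underestimates DOPG about threefold. Both the dye and DOPC come through fusion and release about a third as well as DOPG, so a modest DOPG fraction can more than double.

Build your routine around measured retention instead.

1. Once sizing shows efficient fusion, analyze a trial batch and its input by LC-MS with internal standards.
2. Find each lipid's after/before signal ratio and normalize it to DOPG's, giving rᵢ.
3. Set the input to xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where tᵢ is the desired fraction. With one third for DOPC and dye, a 15% DOPG product calls for about 5.5% initially.
4. Test neighboring inputs, such as 4%, 6% and 9%, while tracking yield.
5. Measure the finished composition, and quantify DOPG against its own standards.

The last step is essential because the default retentions are thinly supported and the adjustment has not been validated. Repeat the calibration after changing lipids, surfactants or droplet size.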